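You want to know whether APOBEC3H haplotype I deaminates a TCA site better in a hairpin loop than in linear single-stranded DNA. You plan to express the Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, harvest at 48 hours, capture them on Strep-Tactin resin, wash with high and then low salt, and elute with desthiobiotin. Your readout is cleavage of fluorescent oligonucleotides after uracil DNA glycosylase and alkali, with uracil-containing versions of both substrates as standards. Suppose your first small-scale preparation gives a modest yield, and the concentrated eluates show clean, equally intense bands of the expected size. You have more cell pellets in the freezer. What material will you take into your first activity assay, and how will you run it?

A modest yield is unsurprising for haplotype I, which is unstable in cells, and a fluorescent cleavage assay needs little protein. Growing the cells longer would not necessarily give more, and processing additional pellets would mostly reproduce what you have. The equal bands let you match wild type to E56A, but they say nothing about bound nucleic acid.

That matters because APOBEC3H holds cellular RNA tightly, and RNA inhibits its activity on DNA. Raising the wash salt removes loosely associated material, but the benefit should plateau, because the enzyme grips a short RNA duplex between two subunits. I would therefore expect your clean eluate to be substantially inhibited. Adding more would bring more inhibitor along with it. RNase A should release activity by trimming accessible RNA, whereas trying to strip out the protected duplex could destabilize the protein.

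Desthiobiotin is unlikely to interfere, and the low-salt wash should limit salt carryover. Contaminating nucleases or deaminases should show up with E56A. Your uracil standards will reveal whether the hairpin hampers glycosylase processing or cleavage.

Reaction time could still mislead you. Too short an incubation leaves both substrates at background, while too long takes both to completion or outlasts the enzyme. Very high DNA concentrations could also hide a preference that comes from binding, so you want early rates with dilute substrate.

Take the existing wild-type and E56A eluates, treated with RNase A, and leave the pellets frozen. Preincubate matched amounts with about 0.1 mg/mL DNase-free RNase A for 15 minutes at room temperature. Add them to separate reactions containing 100 nM prefolded hairpin or linear substrate, with matching bases around the TCA, in low-salt buffer near pH 7 at 37 °C. Heat-stop samples at 0, 5, 15, 30 and 60 minutes, develop them alongside your standards, and compare slopes below roughly 20% conversion. As one added check, include untreated wild type. I am quite confident that RNase will help, and moderately confident that this small preparation will give measurable rates on both substrates.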